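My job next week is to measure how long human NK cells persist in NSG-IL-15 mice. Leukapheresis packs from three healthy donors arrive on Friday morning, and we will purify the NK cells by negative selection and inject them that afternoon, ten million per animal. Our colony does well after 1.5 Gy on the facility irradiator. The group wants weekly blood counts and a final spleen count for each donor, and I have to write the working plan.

Most people would simply purify, count and inject the cells, and here that is right. I did consider adding a few days of culture without cytokines. That precaution is for NK cells expanded on feeders with IL-15 and IL-21, which arrive activated and can cause sharp, donor-dependent weight loss in irradiated IL-15 transgenic mice. Mine go from donor to mouse in a day without meeting feeders or added cytokines. There is no culture-driven activation to wear off, and holding them would only cost cells.

On Monday I will weigh the mice, spread them across groups by weight and sex, and give the established 1.5 Gy. A few will receive radiation and vehicle only. I would start lower in NOG-IL-15 mice, but I have no reason to change a dose that suits this colony.

On Friday I will isolate the cells and check viability and the proportion that are CD56-positive and CD3-negative. I will record residual T cells because they can cause graft-versus-host disease later. Then I will wash the cells into sterile saline, weigh the mice again and inject ten million viable cells into the tail vein, keeping the handling time similar for all donors.

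Afterwards I will weigh daily and apply our usual welfare limits. Labs report mixed experience with the tolerability of NK transfers, so I will check my own recipients against the vehicle group, particularly over the first two days.

Each week I will stain a fixed volume of blood for human CD45, CD56 and CD3, using counting beads to obtain absolute numbers. At four weeks I will collect spleens and run the same panel. I will plot each donor separately, since a pooled curve could hide large differences between people. The same-day schedule can go ahead.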